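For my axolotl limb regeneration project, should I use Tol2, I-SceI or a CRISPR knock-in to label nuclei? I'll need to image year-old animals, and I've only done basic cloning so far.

I'd use Tol2 with CAGGS driving H2B-mCherry or H2B-EGFP in white (d/d) animals. It needs only basic cloning, integrates efficiently, and that promoter works in adult limbs. First ask the Ambystoma Genetic Stock Center and other axolotl labs about existing nuclear lines, which could save you a year or more.

Inject a few hundred dejellied one-cell embryos, starting with about 5 nl containing 10 ng/µl plasmid and 25 to 50 ng/µl transposase mRNA, and reduce the DNA if survival is poor. Raise 15 to 20 larvae with the most even limb expression. Include moderately bright ones and watch their movement as they grow, since strong lifelong H2B-EGFP expression may cause delayed nerve damage in pigs, though that may not apply to axolotls.

These founders will be mosaic, which is fine for following some cells. Counting every nucleus calls for F1 animals, so allow roughly a year to reach breeding age and another for the offspring to grow. Keep offspring from two or three founders, because silencing varies with insertion site.

I-SceI is also well established, and I'd choose it if a neighbouring lab has it working or you'd rather avoid making mRNA. A CRISPR knock-in is worth the extra work mainly when you need an endogenous gene to mark one cell type.

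Year-old limbs are thick and autofluorescent, so test your microscope on one now. You'll probably need two-photon imaging for live work below the skin, where EGFP is easier to excite, or fixed, cleared limbs for full depth.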